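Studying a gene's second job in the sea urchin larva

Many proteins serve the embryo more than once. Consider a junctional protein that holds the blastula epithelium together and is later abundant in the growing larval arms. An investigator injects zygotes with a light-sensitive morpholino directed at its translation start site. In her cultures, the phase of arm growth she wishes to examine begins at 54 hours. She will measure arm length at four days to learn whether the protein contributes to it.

The exposure must be scheduled backward from the moment the protein should be absent. Light merely frees the morpholino. Target binding follows, and then the cell's stock of protein must decay, a sequence that may occupy most of a day. Larvae lit at 52 hours could build normal arms from that stock alone.

Subtract a provisional 22 hours from the onset of the event, giving 32 hours here. Expose separate batches at 26, 32, 38 and 44 hours, and select the last that yields a strong arm phenotype with sound earlier structures. The chosen time may overlap a stage one hopes to preserve, which leftover protein will probably support for a while.

Three checks make the outcome interpretable. Very early exposure should mimic conventional knockdown, unlit injected siblings should stay normal through fixation, and staining at 54 hours should show depletion. The staining matters particularly because the suggested interval comes from sparse evidence in fish. Rapidly degraded proteins, and genes still silent at exposure, may allow a much shorter one.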